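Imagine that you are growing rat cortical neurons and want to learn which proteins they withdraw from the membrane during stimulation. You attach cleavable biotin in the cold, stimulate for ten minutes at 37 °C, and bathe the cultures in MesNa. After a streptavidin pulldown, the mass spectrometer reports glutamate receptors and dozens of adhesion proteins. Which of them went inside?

You cannot tell yet, because unremoved surface biotin is captured too. Strip a never-warmed culture, and compare its signal with your stimulated one. If it is a third as large, roughly a third of your apparent uptake is background. When that matters, cover the stripped, intact neurons with cold free streptavidin, 25–50 µg/mL for half an hour, and wash thoroughly before lysis. Process the control alike and subtract it peptide by peptide. This may not work in every lab, so test that outside staining vanishes and inside staining survives.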